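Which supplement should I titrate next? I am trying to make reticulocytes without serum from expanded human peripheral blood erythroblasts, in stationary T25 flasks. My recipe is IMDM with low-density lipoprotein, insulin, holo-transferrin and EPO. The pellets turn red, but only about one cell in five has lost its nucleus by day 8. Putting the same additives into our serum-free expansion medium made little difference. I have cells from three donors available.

Test a different base before titrating anything. Both IMDM and serum-free expansion media can limit terminal differentiation, so their agreement does not show that your cells are at fault. Human plasma-like medium (HPLM), which approximates the salts and nutrients of blood, tends to give about double the day 8 enucleation and a larger harvest.

Seed each of your three donors into IMDM and HPLM at matching densities. Use 500 µg/mL holo-transferrin, 3 U/mL EPO and 10 µg/mL low-density lipoprotein in every flask. Keep the lipoprotein, because it provides the cholesterol that serum would otherwise supply. Include an HPLM flask with 2% human serum in its place as a benchmark, expecting serum-free yields to be equal or slightly lower.

Change the medium after three and six days, and collect after eight. Stain with CD235a and DRAQ5, omit free nuclei, and check the morphology on cytospins. Rank the flasks by viable cells multiplied by the enucleated fraction, divided by starting cells.

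The evidence for HPLM is still narrow, so adopt it once your paired flasks confirm the gain.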